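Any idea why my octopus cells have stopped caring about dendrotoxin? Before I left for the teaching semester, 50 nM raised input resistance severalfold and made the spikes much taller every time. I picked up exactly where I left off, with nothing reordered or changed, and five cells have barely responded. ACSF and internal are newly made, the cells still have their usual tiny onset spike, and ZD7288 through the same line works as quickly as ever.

Your dendrotoxin stock has probably lost activity over the semester. Even properly frozen aliquots may weaken within weeks, and the risk is greater if it was dilute, refrigerated or in a frost-free freezer. The tiny onset spikes suggest Kv1 current is still there, and ZD7288 shows the line delivers.

Get a fresh vial and apply 50 nM in ACSF with 0.1% BSA for ten to fifteen minutes. Try old and then new toxin on the same cell, since a response to only the new one settles it. Store the rest at about 100 micromolar in dated, single-use, low-binding tubes at -80 °C. Shelf life is uncertain, so after about four weeks, replace it or confirm that it still gives your usual response.

If both fail, suspect peptide sticking to the tubing, which ZD7288 wouldn't reveal, so replace it and prerinse with BSA. While you wait for the order, 1 mM 4-AP should confirm that blocking potassium current still enlarges the spikes.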